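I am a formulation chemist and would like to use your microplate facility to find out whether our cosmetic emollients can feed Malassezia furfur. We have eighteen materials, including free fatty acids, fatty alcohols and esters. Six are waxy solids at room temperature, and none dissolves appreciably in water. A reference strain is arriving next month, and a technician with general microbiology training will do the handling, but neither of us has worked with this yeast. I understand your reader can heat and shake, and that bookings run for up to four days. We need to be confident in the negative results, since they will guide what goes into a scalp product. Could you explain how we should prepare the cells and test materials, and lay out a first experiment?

Use Tergitol NP-40 (a different product from Nonidet P-40) to disperse your materials. It lets M. furfur grow on fatty acids without itself feeding the cells. Avoid Brij 58, a common carrier for baker's yeast, because lipid-starved M. furfur fails to grow in it even with oleic or palmitic acid, giving false negatives.

I would test each material both as the sole lipid and alongside a growth-supporting lipid, so inhibition cannot masquerade as inability to feed.

Establish the strain on modified Dixon agar at 32°C and freeze stocks. Wash fresh cells twice, starve for about three days in lipid-free medium to reduce reserves, disperse clumps and inoculate at OD600 0.05. Use yeast nitrogen base with glucose, buffered to pH 6.

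Emulsify materials at 0.01, 0.1 and 0.5% in 1% Tergitol, melting waxes into hot carrier and cooling before adding cells. Avoid Tween as the carrier because it feeds this yeast. Strains may differ, so first run a pilot to confirm that 1 mM oleic acid supports growth in Tergitol and Tergitol alone does not.

Then screen triplicate 200 µl wells, with carrier-only and oleic acid controls on every plate and cell-free blanks for each emulsion. Allow about eight plates across several bookings. Seal, fill the perimeter with water, and shake at 32°C, reading every 30 minutes.

Four days cannot establish a negative, so continue to fourteen in a humid incubator and compare starting and final colony counts on Dixon, since emulsions distort OD. Repeat negatives with three independent cultures, and retest separating waxes in agar. Before formulating, check finalists against M. restricta and M. globosa, which dominate the scalp.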